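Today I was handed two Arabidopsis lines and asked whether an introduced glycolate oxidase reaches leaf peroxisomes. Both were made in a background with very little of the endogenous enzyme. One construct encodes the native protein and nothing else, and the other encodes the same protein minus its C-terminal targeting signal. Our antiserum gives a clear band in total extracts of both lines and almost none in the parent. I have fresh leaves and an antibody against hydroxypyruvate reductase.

I should run the ordinary fractionation blot and read enrichment as evidence of targeting. I will purify peroxisomes from both lines in parallel, load equal protein from total extracts and organelle fractions, and probe for the oxidase and the marker. I will include the parent for background and repeat with independent harvests.

Is there a reason to distrust that readout? I would worry with an HA-tagged carrier sent to peroxisomes. Limited evidence shows that those can deliver RNA efficiently while barely appearing in the organelles, even with an antibody against the protein itself and a strong band in total extract. In that case I would rely on signal-dependent cargo accumulation and load extra peroxisomal protein for the fusion.

These constructs have no tag, though, and the full-length product is a normal resident enzyme. I have no reason to expect it to vanish after import, so I need neither a cargo assay nor a heavier load. If it enriches with the marker and the truncated form does not, I will report signal-dependent targeting.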